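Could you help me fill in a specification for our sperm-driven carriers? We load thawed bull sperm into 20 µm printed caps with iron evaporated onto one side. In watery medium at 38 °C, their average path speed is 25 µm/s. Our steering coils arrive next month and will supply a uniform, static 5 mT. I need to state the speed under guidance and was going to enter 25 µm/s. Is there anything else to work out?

Enter about 40 µm/s, which is 25 × 1.6, and mark it provisional.

Keeping 25 assumes that the tail works the same way however the head is held. A static steering field can increase the distance covered per beat while leaving beat frequency unchanged. The likely reason is that restraining the head's side-to-side swing reshapes the flagellar wave. That mechanism is inferred, and the factor rests on little data, so check it when the coils arrive.

Film swimmers at zero and 5 mT, at about 500 frames per second for three seconds. Smooth positions over 0.1 seconds to get path speed v, and obtain frequency f from the oscillation of tail curvature. Compare f and v/f separately, expecting the gain to appear in v/f.

Next, toggle the coils while following one cell. Its speed should rise and fall reversibly. Confirm that empty caps stay put, which excludes magnetic pulling.

If the specification includes travel times, base them on progress along the steering direction, because guided tracks can be helical.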